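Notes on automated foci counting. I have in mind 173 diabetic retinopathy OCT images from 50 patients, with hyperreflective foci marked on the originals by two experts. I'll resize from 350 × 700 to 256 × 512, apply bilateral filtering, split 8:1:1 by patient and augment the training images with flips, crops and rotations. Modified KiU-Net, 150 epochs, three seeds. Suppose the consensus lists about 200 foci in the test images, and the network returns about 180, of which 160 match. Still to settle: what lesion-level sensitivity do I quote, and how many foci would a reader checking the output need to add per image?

Let's follow one focus through the pipeline. It starts as a few bright pixels, marked by the experts on the original scan. Resizing shrinks it to about 73% in each direction, so a spot three pixels wide becomes a little over two, with its shape preserved. Bilateral filtering then spares it if its contrast is strong, but may smooth it into the speckle if it is faint. As a test focus, it never meets the augmentation.

Could it vanish before the network sees it and flatter our score? That would require it to disappear from the reference too. Our 200 come from the originals, so anything erased already counts as a miss. Preprocessing may explain some misses, but it doesn't change the arithmetic.

We therefore quote a lesion-level sensitivity of 160/200, or 80%, for the whole pipeline against expert consensus, alongside a precision of 160/180, or about 89%. The test split holds five patients and roughly 17 images, so the 40 missed foci mean a reader adds about 2.3 per image, with the exact figure depending on the actual image count. The reader also deletes 20 false detections, about 1.2 per image.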